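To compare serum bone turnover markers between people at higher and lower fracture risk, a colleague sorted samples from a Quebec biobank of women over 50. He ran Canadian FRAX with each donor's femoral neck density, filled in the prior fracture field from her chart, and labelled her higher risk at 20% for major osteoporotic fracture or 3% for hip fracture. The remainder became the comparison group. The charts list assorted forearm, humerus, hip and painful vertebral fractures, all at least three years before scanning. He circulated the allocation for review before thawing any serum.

The FRAX runs are sound, but the allocation should be redone, because the comparison group probably contains higher-risk donors. The prior fracture field treats all positive histories alike. For women with an old clinical vertebral fracture or more than one old fracture, major fracture risk is roughly a third higher than the output, despite the inclusion of bone density. Multiple fractures leave hip risk understated by still more. Misplacing these donors could blur the marker comparison.

He should make four changes.

1. Return to the charts and record how many distinct, clinically diagnosed low-trauma fractures each donor had, and whether any was vertebral. Skull, neck, hand, ankle and foot fractures do not count. Neither do symptomless vertebral findings on imaging, for which the correction is not established.
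2. Make sure that each donor with a qualifying fracture was scored with prior fracture set to yes.
3. Rescale the outputs. For any two or more fractures, use 1.3 times the major probability and 1.7 times the hip probability. For a solitary clinical vertebral fracture, use 1.3 times the major probability and the original hip probability. A donor with both vertebral and multiple fractures takes the first rule only. All remaining donors keep their scores, even those whose one fracture was of the hip.
4. Assign the groups from the rescaled values.

For example, a donor with one painful vertebral fracture and scores of 16.5% and 2.1% moves to about 21.5% and stays at 2.1%, so her serum changes groups. A donor with identical scores and one forearm fracture remains where she is.

He should keep his first allocation as a sensitivity analysis and report whether the marker findings depend on it. That matters because the multipliers have had internal validation only, the hip multiplier is rough, and donors with exactly two fractures may be slightly overcorrected.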